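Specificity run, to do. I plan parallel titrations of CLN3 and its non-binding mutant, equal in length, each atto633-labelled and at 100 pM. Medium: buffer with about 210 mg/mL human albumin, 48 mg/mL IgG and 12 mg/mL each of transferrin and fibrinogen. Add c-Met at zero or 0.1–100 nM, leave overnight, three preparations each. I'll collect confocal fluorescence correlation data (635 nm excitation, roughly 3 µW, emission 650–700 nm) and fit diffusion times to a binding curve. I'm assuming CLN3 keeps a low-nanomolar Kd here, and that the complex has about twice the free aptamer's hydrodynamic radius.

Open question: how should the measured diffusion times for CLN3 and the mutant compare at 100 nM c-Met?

At 100 nM, c-Met is in thousandfold excess over the aptamer, so a Kd of 1 to 5 nM gives about 95 to 99% occupancy. Diffusion time scales with hydrodynamic radius, and the equal-length mutant provides the free-aptamer reference in the same medium.

Background deserves attention because 100 pM gives only about 0.06 molecules per femtolitre, amid roughly 280 mg/mL protein. However, intrinsic protein fluorescence is not excited at 635 nm, elastic scatter is rejected by the emission filter, and the main water Raman band falls near 810 nm, outside the window. Residual uncorrelated light lowers the correlation amplitude without shifting its decay time. Trace pigments on albumin could add appreciable counts, but diffusing species contribute to the correlation in proportion to their brightness squared, which strongly favours Atto633 over dim contaminants. Erasing the contrast would require bright impurities at around the probe concentration, or enough background to bury the curve in noise. Longer acquisitions are the likelier cost, and an aptamer-free blank will show the contribution from these protein lots.

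Crowding is the other consideration. At about four times the protein concentration of plasma, both aptamers will diffuse severalfold more slowly than in buffer. Most of that slowing cancels in the comparison, although the larger complex may be hindered somewhat more, and weak association with serum proteins could narrow the gap. The added c-Met, at roughly 0.01 to 0.03 mg/mL, cannot measurably alter viscosity.

At 100 nM c-Met, CLN3 should therefore show a diffusion time roughly twice that of the mutant and be near the plateau of its binding curve. The mutant should stay at its zero-c-Met value, close to that of free CLN3 in the same protein mixture.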